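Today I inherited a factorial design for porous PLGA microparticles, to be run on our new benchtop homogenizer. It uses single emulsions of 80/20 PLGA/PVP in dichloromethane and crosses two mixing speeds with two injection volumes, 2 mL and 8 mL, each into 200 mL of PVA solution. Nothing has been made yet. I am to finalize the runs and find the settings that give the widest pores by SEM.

Those volumes give 1% and 4% oil, so the design would probably straddle the peak and miss it. I expect micron-scale pores around 2–2.5%, submicron ones at 1%, and little from 3% onward. Staying below dichloromethane saturation, roughly 1–1.5%, would miss it too.

I will substitute 3, 4, 5 and 6 mL, beginning with 0.02 × 200 = 4 mL. Since the window rests on sparse evidence and may shift with mixing, I will run all four at each speed and measure several particles per batch.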